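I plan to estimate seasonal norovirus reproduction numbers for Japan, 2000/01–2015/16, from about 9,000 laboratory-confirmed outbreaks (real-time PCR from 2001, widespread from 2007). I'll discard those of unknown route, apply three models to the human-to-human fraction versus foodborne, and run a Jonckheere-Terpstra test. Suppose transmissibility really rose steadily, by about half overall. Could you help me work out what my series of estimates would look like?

The simplest model treats foodborne outbreaks as introductions, each outbreak generating R further outbreaks by human-to-human spread. The human-to-human fraction then estimates R. As an illustration, a rise from 0.40 to 0.60 adds about 0.013 per season. About 560 outbreaks per season, perhaps 400 after exclusions, give a standard error of roughly 0.025, so adjacent seasons will often reverse order while the overall rise remains clear.

Wider PCR use around 2007 could increase confirmations, but any increase shared by both routes cancels from the fraction. To mimic the whole illustrative rise, it would have to favour human-to-human outbreaks about 2.25-fold, since the odds move from 0.67 to 1.5. Some preference is plausible, but both routes are confirmed mainly from patients' stools, which usually contain abundant virus, and an outbreak needs only a few positives. Assay sensitivity is therefore unlikely to produce so large a shift. A modest step could sit on the real slope, and the rise should still appear on either side of 2007.

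Discarding unknown routes may preferentially remove human-to-human outbreaks, because suspected food poisoning is investigated more formally. If these were consistently retained at half the foodborne rate, the example would run from 0.25 to 0.43, changing the values but preserving the order. Erasing the trend would require relative retention to fall more than twofold over time, which nothing given suggests. Reallocating the unknowns to each route would show the sensitivity.

The likeliest result is an uneven upward series under all three models, with bumps in seasons such as 2006/07, when a new GII.4 variant spread, and a significant Jonckheere-Terpstra trend. Levels and proportional increases will depend on the model: the same example rises 50% as a fraction but 125% as a ratio of routes. The direction should be recovered more reliably than the size, and agreement among the models will partly reflect their shared input.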